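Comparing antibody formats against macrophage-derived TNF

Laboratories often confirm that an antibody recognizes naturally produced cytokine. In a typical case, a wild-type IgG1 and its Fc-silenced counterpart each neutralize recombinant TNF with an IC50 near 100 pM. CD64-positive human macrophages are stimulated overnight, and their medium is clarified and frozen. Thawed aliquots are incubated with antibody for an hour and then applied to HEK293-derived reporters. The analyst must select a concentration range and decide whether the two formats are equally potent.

Most analysts would first center both titrations on the known IC50 and compare the curves directly. Here that is the correct choice.

An adjustment is needed when living producers share the well with responders. Antibody must then intercept fresh, locally concentrated cytokine, and a silenced antibody's IC50 may rise about tenfold. Wild-type IgG1 can stay near its soluble value, apparently because CD64 holds it at the source. That pattern has limited support, from IL-23, and would need a side-by-side check for TNF.

In the present assay, only the macrophages' medium reaches the plate. The amount of TNF is fixed, antibody binds it in advance, and there is no producer surface to attach to. Both formats should therefore remain near 100 pM at a comparable TNF dose.

1. Titrate the thawed medium on the reporters. Choose a dilution that gives a strong but unsaturated signal, close to that of the original recombinant dose.
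2. Prepare ten threefold dilutions of each antibody, from a final concentration of 10 nM down to about 0.5 pM.
3. Incubate them with the same batch of medium for one hour, then transfer the mixtures to the reporters.
4. Include antibody-free wells, an isotype control, and fresh medium containing the macrophage stimulant. Run recombinant TNF in parallel as a reference.
5. Read at the reporter's established time, fit four-parameter curves, and check that both plateaus are defined.
6. Average log IC50s from independent experiments, and report the ratio between formats with its confidence interval.

Agreement within the assay's normal variation supports equal potency against soluble, native TNF. If both curves shift together, check the TNF dose. If both level off above background, consider other reporter activators in the medium. If only one shifts, examine that antibody's concentration and integrity.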